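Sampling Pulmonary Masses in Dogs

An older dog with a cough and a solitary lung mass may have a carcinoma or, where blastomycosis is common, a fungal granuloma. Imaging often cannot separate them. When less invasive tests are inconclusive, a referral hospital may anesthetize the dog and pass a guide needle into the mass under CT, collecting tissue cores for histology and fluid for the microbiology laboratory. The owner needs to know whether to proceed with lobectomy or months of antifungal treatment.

Each core is a thin cylinder from a mass that may mix tumor, necrosis and inflammation. It can crumble, or it can come out whole and contain no tumor. Suction collects detached cells and often works where cutting fails. Sending all the fluid to microbiology therefore gives up a second chance to find carcinoma.

Use that chance by preparing a cell block. First fix two or three cores in 10% formalin and request fungal stains. If the dog is stable, replace the gun with a 10 mL syringe and aspirate through the guide needle just before removing it. Keep enough fluid sterile and unfixed for microbiology, warning the laboratory that Blastomyces is possible. Place the rest in formalin to be pelleted, embedded and sectioned, however good the cores appear.

The block supplements the cores, since by itself it is less sensitive. Malignancy in either counts, and finding a fungus does not exclude a tumor.

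In people, the pairing may remove about half of missed cancers, but that estimate rests on limited evidence and may not transfer to dogs. Hospitals can check by comparing each specimen's result with lobectomy findings or long-term follow-up.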